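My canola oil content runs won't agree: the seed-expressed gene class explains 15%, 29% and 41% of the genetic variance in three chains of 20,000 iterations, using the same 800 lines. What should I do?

Run longer chains first, and don't report or average those three figures yet. Most likely the chains are mixing slowly, because 20,000 iterations is short for class variances, and canola's long LD lets effects linger on either side of the annotation. I'd run four chains of 200,000 iterations from different seeds and starting values, discarding 50,000 and saving every 50th. Check beforehand that inputs, priors and the calculation of class share are identical. Aim for R-hat below 1.01 and an effective sample size above 400 for the share itself.

While those run, overlay the existing traces of that share. Drift or slow wandering across a common range means more iterations should help. Flat traces at separate levels suggest that the chains are stuck assigning a few large QTL to different classes. To confirm that, compare variance in windows of about 1 Mb across chains, looking for the same region credited to seed gene SNPs in one and background SNPs in another. If so, prune near-duplicate markers (r² above about 0.98) without favouring either class, or give those regions their own component and report them separately.

The other possibility is that 800 lines can't separate the classes well, in which case the long chains will agree on a very wide interval. A quick cross-check is GREML with one relationship matrix per class. A large standard error there points to limited information, which more iterations won't fix. If the panel mixes winter and spring types, fit type or a few principal components in both models.

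If the share stays uncertain, report its interval beside the class's share of SNPs, and try a second reasonable prior. Before claiming enrichment, compare it with random gene sets matched for SNP number and allele frequency. If you only need to select lines, check the breeding values instead: correlations above about 0.99 between chains mean you can use their average even while the partition remains unsettled.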